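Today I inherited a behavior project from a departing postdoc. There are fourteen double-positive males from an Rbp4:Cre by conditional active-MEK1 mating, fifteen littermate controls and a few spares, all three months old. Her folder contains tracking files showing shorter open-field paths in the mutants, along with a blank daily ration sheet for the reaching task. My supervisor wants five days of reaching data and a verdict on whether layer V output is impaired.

What catches my eye is an inherited growth-signaling allele paired with Rbp4:Cre, which recombines in liver too. ERK governs hepatocyte proliferation and survival, so I expect enlarged livers in the mutants and in none of the controls. The ration sheet has to go. Such mice can become ill and die while holding 90% of their weight, and the extra liver could obscure wasting. The cause and rate of death are unknown.

I'll use the spares first, comparing liver-to-body weight ratios between genotypes and testing liver tissue for recombination.

Meanwhile, the cohort gets sucrose pellets in the home cage for a week or more. Two days of getting used to the chamber follow, then two of shaping. A mouse must reach at least 20 times during shaping to continue.

The change that matters most is feeding. I'll empty the hoppers only 2-4 hours before the day's single 5-minute session and refill them straight afterward, identically for every cage. A session that short should end before interest fades. I'll try two hours initially and move toward four only if healthy animals reach too rarely. Body condition gets checked every day. If illness appears, fasting stops and I consult our veterinarian, and any death gets a necropsy.

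I'll divide successes by attempts so that reluctance isn't mistaken for clumsiness. I'll also compare attempts and exclusions across genotypes, and make sure controls improve over the five days.

As for her tracking files, I can call the result lower spontaneous activity, with liver pathology a plausible but unproven contributor. I'll set it beside rotarod performance and another driver covering layer V, such as Nex:Cre. Normal distance with that driver would weaken a cortical account without eliminating it. If the lines differ in fasting or session length, their learning curves won't be directly comparable. To pin the inactivity on layer V, we'd need a brain-only approach, such as injecting a Cre-dependent virus into cortex.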